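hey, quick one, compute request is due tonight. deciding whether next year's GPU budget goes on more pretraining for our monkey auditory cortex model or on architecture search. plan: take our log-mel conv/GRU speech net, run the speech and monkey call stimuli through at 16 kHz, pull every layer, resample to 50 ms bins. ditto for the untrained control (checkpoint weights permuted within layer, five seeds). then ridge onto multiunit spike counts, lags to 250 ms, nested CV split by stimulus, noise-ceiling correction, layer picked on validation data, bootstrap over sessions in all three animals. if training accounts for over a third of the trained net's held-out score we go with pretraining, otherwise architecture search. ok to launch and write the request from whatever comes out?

Your rule depends on where the predictive signal comes from, so I worked forward from the audio. Sampling at 16 kHz discards everything above 8 kHz, which monkeys hear and their calls can contain. That may lower the scores, but it matches the net's input and applies to both arms, as does the 50 ms binning. Splitting by stimulus and choosing layers on validation data handle the obvious leakage, and a shared noise ceiling largely cancels in the ratio.

The bigger issue is that both nets receive a log-mel spectrogram, which with lagged ridge regression is already a classic receptive field model of auditory cortex. Random layers can pass much of that information along. Your rule effectively credits it to the architecture, although it was there before the first convolution. Suppose, purely for illustration, that trained scores 0.50, permuted 0.40 and log-mel alone 0.39. Training accounts for a fifth of the total, so you would choose architecture search, yet it supplies about nine tenths of what the network adds.

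The control can also lose signal. Permuting trained weights can mismatch normalization parameters or saturate GRU gates, making training look more valuable than it is. Selecting among all layers partly protects you, because an early layer will probably retain the spectrogram, and a permuted score below log-mel alone would expose the loss.

I would launch with two changes, because I am fairly confident the current ratio risks misdirecting the budget. First, run log-mel alone through the identical regression and apply your threshold to training's share of the gain above that baseline, treating the result as undecided if the gain is indistinguishable from zero or the control falls clearly below baseline. Second, make the allocation conditional on neural prediction still improving across late pretraining checkpoints, since a benefit from past training does not show that more will help. Score saved checkpoints tonight if you have them, and otherwise write that comparison into the request as its first milestone.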